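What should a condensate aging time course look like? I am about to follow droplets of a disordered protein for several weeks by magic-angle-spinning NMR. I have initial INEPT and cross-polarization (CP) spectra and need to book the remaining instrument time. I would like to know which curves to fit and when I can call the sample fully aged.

CP signal comes from rigid segments, while INEPT comes from mobile segments whose magnetization survives the transfer delays. Its area is roughly proportional to N × exp(−tH/T2H − tC/T2C). N is the mobile population, tH and tC are the total proton and carbon delays, and the T2 terms are their transverse relaxation times.

INEPT thus reflects motion as well as amount. Droplets can acquire a solid shell while staying liquid inside, and over weeks their INEPT peaks can become narrower and more intense, most likely from faster tumbling. Forcing a decay would hide this.

Book repeated measurements from packing through day two, as solid may be there within hours. Fit the early slopes separately, and leave room for a shallow INEPT dip followed by a climb. Above all, keep returning after CP levels off, because the liquid may still be evolving.

Measure both T2 values each visit and divide the area by the exponential before comparing populations. Exclude proteolysis and dissolution with supernatant gels and microscopy. Different groups get different outcomes, so let your own series establish whether and when a rise occurs.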